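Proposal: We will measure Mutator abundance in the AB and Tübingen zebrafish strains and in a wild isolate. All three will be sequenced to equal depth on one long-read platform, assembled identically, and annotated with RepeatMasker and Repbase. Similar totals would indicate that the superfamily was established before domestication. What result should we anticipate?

Review: Most readers will ask about uneven assembly methods, but the matched sequencing and pipeline answer that.

My concern is that three measurements depend on one prior act of classification. Replication exposes errors that vary between samples, whereas an error in a common standard is reproduced faithfully each time.

The standard here is Repbase, whose names RepeatMasker simply copies. You should probably anticipate a few thousand hits called Mutator in each fish, depending on the release. However, the zebrafish entries bearing that name lack recognisable Mutator transposases, even where they are listed as autonomous. Agreement would show that the fish share some repeats, and you would mistake it for the history of a superfamily whose presence is unproven.

A library can assign a family to the wrong superfamily, so the proposal needs a validation stage ahead of counting. Translate each relevant consensus in all six frames and add it to a curated alignment of Mutator DDE domains from independent sources. Require the three catalytic residues and the blocks around them to line up. Accept a noncoding family only if its termini and target site duplications link it to a validated one. Be prepared to report "none confirmed" for all three fish, listing raw hits separately and making no claim of absence.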